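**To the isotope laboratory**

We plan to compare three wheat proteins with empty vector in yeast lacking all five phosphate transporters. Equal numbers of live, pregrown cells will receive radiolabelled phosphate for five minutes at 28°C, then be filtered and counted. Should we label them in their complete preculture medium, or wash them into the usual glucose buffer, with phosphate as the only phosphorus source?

**Reply**

Making cells rely on one untested protein recalls a familiar trap, in which a signal needs more than the activity and weak positives vanish. On plates, a candidate probably must cover the whole phosphorus requirement for growth, so weak ones can be missed unless 1 mM glycerol-3-phosphate is also supplied.

That trap needs growth to stand between transport and detection. Your cells are already grown, and you will count what enters in five minutes. Nothing has to divide, so there is no need to nourish them during labelling.

Use the usual buffer, which also gives you a defined phosphate concentration. Wash the cells, add label, filter and rinse promptly, and compare counts per cell with empty vector across three independent cultures.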